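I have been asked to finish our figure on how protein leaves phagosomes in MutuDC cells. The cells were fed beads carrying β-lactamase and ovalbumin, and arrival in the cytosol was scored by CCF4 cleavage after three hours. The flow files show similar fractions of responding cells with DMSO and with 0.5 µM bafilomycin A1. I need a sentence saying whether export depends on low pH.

Before I write "pH independent", do I know that these phagosomes stayed neutral? I only know the dose. Even 0.5 µM can leave enough acidity for export in dendritic cells. The evidence for that is narrow and labs disagree, so I should check our cells.

I will follow matched pHrodo beads through the chase, reading live, chilled cells and excluding external beads by antibody staining on ice. The treated cells must be compared with their own baseline: (drug − start)/(vehicle − start). That gives the residual response, although actual pH would need ionophore calibration in known buffers.

I also need a second way to neutralise. I will repeat export with an ammonium chloride arm, keeping the lowest concentration that flattens the pHrodo signal present throughout and confirming that CCF4 still reports properly. A cargo titration will show what decrease I could detect.

If export survives both treatments with neutralisation verified, acidification is dispensable within that sensitivity. If only the base blocks it, mild acidity may matter, though swelling or altered trafficking could also explain it. Today I can write only that strong acidification appears unnecessary.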